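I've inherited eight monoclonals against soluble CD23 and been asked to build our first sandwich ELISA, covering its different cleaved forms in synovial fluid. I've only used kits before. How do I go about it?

Start by finding two antibodies that bind the lectin head simultaneously. The main soluble forms, about 37, 33, 25 and 16 kDa, all retain that domain, whereas stalk antibodies will miss the smaller ones.

1. Gather any clone records, purify the antibodies and biotinylate about 100 µg of each in buffer free of Tris and carrier protein. Obtain both full ectodomain and lectin-domain CD23, and check which clones bind both.

2. Screen every pairing in both orientations against a blank and each form at about 10 ng/mL. Coat high-binding plates overnight at 4 °C with 2 µg/mL antibody, then block with 1% BSA. Using 100 µL per well, incubate antigen for two hours, detector at 0.5 µg/mL for one hour and streptavidin-HRP for 30 minutes, washing between steps with 0.05% Tween 20. Develop with TMB, stop and read at 450 nm. Use Tris-buffered saline with 1 to 2 mM calcium for washes and diluent, since the head binds calcium.

3. Quantify the long and short forms independently, for example by A280 of carrier-free stocks, and run full curves on one plate. Keep the pairs giving the most similar molar responses. Even antibodies that singly bind both forms equally can read them differently as a pair, and still give parallel curves. Longer forms can trimerise and over-read, and capture may alter the detector's epitope. Add IgE too, to check that it doesn't mask either epitope.

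4. Titrate capture at 1 to 8 µg/mL against detector at 0.1 to 1 µg/mL, choosing the best signal over background.

5. Centrifuge synovial fluid promptly and freeze aliquots at −80 °C. Start at a fourfold dilution. If viscosity spoils pipetting, treat all samples with hyaluronidase, checking that it leaves the standard unaffected.

6. Add a heterophile blocker or nonimmune IgG from your antibodies' species, because rheumatoid factor can bridge the pair. An irrelevant capture antibody should give no signal with rheumatoid samples.

7. Validate with several fluids, aiming for parallel dilution, 80 to 120% spike recovery and between-run CVs below 15%. Put frozen pooled controls on every plate.

If no pair covers all the forms, use your best head-binding monoclonal for capture with a polyclonal detector, and repeat step 3. If responses still differ, report equivalents of your named standard rather than total soluble CD23.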